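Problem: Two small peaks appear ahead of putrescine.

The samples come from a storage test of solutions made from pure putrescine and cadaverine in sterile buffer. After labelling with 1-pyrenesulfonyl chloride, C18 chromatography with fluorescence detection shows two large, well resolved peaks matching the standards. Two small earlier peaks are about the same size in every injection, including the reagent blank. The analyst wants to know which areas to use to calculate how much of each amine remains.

Integrate the one main peak for each amine and leave the two early peaks out. Additional peaks need to be counted when histamine is labelled with this reagent, because it can form three fluorescent products with the same doubly labelled mass. Two elute early and look like impurities, and the third can run into cadaverine. In that case, you would locate them with a histamine-only standard and add their areas.

These solutions, however, were made from putrescine and cadaverine alone. Both are linear amines that give a single fully labelled product, and there is no histamine to hide beside cadaverine. The small peaks also occur at the same size in the blank, which points to the reagents or solvents. Including them would only add background to the result.

Prepare fresh standards in the same buffer, label them alongside the samples and fit area against concentration for each amine. Calculate each sample's concentration as (area − intercept) / slope, and apply any dilution factor. Divide by the starting concentration to obtain the fraction remaining.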